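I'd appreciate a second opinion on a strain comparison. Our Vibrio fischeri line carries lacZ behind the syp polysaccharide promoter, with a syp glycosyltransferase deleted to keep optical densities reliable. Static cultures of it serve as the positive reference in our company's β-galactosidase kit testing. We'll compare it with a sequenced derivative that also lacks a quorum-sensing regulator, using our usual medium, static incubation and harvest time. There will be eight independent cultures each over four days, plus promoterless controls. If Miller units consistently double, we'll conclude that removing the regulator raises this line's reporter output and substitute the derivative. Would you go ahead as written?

Could the derivative double its Miller units without making more enzyme? The calculation divides by optical density, so clumping is my first concern. Quorum-sensing mutations can alter biofilm formation in static culture. But both strains lack a glycosyltransferase needed for Syp polysaccharide, which removes the main expected source of cohesive aggregates. Other adhesins remain, though nothing here suggests that they would produce a steady twofold error.

Does that deletion make the parent a misleading comparator? It might if you were describing regulation in wild-type cells, since blocking polysaccharide synthesis could affect the envelope or signalling. Your claim concerns only this line, however, and both strains share the deletion. Sequencing also makes a stray mutation or an altered reporter unlikely.

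What about oxygen and growth phase? Static cultures develop gradients, and losing the regulator could change luminescence, motility or growth. The effect might therefore be indirect, or vanish with shaking. Yet you are testing the same medium, incubation and harvest time that you use in practice. An indirect increase under those conditions still counts as higher reporter output.

Could background or chance explain it? The promoterless controls should expose activity unrelated to the syp promoter. Eight independent cultures per strain over four days should readily distinguish a doubling from ordinary assay variation. They will also show whether the derivative is steady enough from day to day to serve as a reference.

I find no remaining risk large enough to change the design, and I am fairly sure it supports the limited conclusion you intend. Yes, I would go ahead as written and substitute the derivative if the doubling holds.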